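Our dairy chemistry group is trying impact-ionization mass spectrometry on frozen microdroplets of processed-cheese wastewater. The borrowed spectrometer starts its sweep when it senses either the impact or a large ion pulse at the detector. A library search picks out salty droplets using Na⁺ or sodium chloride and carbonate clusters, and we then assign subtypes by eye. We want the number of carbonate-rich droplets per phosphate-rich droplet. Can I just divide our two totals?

That ratio will probably be too high. A sweep started by Na⁺ omits Na⁺, leaving your search able to recognize carbonate droplets by their clusters but liable to overlook phosphate droplets.

Treat this as unproven on your instrument until you have deleted everything through 23 u from some impact-triggered spectra and repeated the search. If phosphates selectively vanish, recount both subtypes using impact-triggered sweeps alone, and divide those counts. If half your carbonates remain, expect the ratio to roughly halve. This assumes both subtypes trigger on impact equally often.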